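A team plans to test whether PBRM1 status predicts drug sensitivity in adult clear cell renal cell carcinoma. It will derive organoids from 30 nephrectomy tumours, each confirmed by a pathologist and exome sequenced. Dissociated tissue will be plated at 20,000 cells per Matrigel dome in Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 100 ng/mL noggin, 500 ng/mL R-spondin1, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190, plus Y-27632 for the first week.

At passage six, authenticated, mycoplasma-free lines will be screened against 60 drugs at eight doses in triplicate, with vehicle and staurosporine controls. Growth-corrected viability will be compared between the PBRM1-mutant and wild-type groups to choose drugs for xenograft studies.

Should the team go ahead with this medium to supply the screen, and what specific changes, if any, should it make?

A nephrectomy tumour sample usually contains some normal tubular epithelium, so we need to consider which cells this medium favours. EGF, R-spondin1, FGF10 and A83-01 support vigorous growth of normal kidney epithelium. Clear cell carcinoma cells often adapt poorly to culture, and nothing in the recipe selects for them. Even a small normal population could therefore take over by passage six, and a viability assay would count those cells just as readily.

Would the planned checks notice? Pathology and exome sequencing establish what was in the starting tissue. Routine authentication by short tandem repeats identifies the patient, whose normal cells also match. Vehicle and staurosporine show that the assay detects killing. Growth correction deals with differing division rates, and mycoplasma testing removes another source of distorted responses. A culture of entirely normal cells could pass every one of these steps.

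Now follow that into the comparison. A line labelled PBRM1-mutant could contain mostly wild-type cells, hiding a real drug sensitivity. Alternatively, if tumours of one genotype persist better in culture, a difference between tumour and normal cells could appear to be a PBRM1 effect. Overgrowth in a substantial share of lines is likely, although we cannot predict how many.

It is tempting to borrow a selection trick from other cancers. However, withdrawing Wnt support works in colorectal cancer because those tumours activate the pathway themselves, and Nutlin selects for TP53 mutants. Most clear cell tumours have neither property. Still, a tumour can be indifferent to a factor without carrying a mutation in that pathway. The useful question is which ingredients normal kidney needs that these tumours can spare. A83-01 lifts a brake on normal epithelial growth and R-spondin1 supports its renewal, so both could be helping mainly the contaminant. Tumour cultures alone would show only what is dispensable. To learn what is selective, we need normal cultures beside them.

The team should not commit the cohort to this medium. It should first plate tumour and adjacent normal kidney from several patients at equal density, omitting each factor in turn, including A83-01, R-spondin1 and EGF. After about two weeks, it should express organoid counts relative to each sample's count in the full recipe. Any factor whose absence spares the tumours but slows normal kidney should be left out from the first plating, and any that the tumours need should stay.

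That reduced medium can supply the screen once the combined omissions support repeated passaging, with each line's founding mutations and PBRM1 genotype confirmed at passage six.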